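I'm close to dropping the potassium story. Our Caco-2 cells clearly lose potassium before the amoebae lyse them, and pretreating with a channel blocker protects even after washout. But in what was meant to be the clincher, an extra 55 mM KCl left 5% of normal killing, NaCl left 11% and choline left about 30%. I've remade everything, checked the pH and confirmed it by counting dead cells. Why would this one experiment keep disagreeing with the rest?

Your dose is probably too high to show selectivity. At 55 mM, NaCl and choline chloride can themselves block most amoebic killing, so KCl looks similar even if it's more potent. Whether they act osmotically or on potassium channels is unsettled. I wouldn't drop the story yet.

1. Titrate all three in twofold steps from about 1.5 to 50 mM added. Subtract salt-matched spontaneous release, set killing without added salt to 100% and fit IC50s with confidence intervals.
2. Include potassium sulfate at half the molarity, matching potassium without adding chloride.
3. Alongside, add 100 mM mannitol to normal medium. Protection would implicate osmolality, while none would suggest an ionic effect.
4. Check amoebic motility and adherence in each medium, since both partners are exposed.

If both potassium salts have similar IC50s per potassium ion, reliably below the controls', and the amoebae behave normally, you have good evidence of selectivity. If it's ambiguous, knock down the candidate channel in the Caco-2 cells, leaving the amoebae untouched.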